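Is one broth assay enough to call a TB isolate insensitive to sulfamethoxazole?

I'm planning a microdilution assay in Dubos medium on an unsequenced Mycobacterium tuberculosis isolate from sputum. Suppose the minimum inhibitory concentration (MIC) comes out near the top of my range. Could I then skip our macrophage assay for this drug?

Most people would repeat the plate and move on. However, if the isolate's methionine synthase MetH is defective, vitamin B12 sharply increases susceptibility, and B12-free broth can miss activity that appears in macrophages.

Measure MICs in plain Dubos, with 1 µM B12, and with B12 plus 1 mM methionine to check for reversal. Include a MetH-intact strain so you don't overstate activity against the species. Read only conditions whose drug-free wells grow, and try 0.3 mM B12 if nothing shifts. If the MIC falls at least fourfold, report both values, sequence metH, and take both strains into macrophages.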